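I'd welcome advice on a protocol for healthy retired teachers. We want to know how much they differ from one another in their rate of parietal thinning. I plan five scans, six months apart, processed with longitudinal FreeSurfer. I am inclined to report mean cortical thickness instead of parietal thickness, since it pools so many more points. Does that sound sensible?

Your five scans span only two years, so expect slope reliability near 0.25. Mean thickness does little or no better than a typical region, so keep parietal thickness. From comparable cohorts, obtain S, the variance of long-term slopes in percent per year, and E, half the variance of percentage differences between separate-day rescans. Reliability is S/(S + E/T), with T the summed squared deviations of scan years from their mean. Space those same five scans two years apart, which raises T from 2.5 to 40 and typical reliability to about 0.8.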